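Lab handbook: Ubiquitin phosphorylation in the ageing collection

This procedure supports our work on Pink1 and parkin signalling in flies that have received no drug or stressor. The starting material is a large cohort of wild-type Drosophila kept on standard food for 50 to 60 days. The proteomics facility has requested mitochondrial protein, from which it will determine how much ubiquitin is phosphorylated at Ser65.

1. Confirm the genotype on the bottles, since it decides the preparation. Untreated parkin nulls require detergent lysis of whole animals, because their pS65-Ub lies on enlarged, broken mitochondria that seem to escape collection. This cohort is wild type, and mitochondrial fractions work for mass spectrometry of old wild types. Proceed with standard isolation.

2. Homogenise in cold, detergent-free isolation buffer with protease and phosphatase inhibitors. This keeps the organelles intact and protects the modification.

3. Centrifuge at 800–1,000 × g and transfer the supernatant to a fresh tube. The slow spin removes cuticle, nuclei and unbroken tissue.

4. Centrifuge that supernatant at 10,000 × g and retain the pellet. Concentrating mitochondria helps because the modified ubiquitin is a tiny share of total fly protein.

5. Assay the protein and submit equal amounts from each replicate, so that differences in input do not pass for biological variation.

6. Consult the facility before adding a young reference group. Its trace signal requires milligrams of mitochondria and phosphopeptide enrichment to be detected.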